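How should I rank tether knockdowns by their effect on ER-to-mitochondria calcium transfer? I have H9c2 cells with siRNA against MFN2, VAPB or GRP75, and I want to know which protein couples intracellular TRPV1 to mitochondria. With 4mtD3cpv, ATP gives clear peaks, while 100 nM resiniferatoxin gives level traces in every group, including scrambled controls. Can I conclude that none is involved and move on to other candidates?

You cannot rank them yet, because your control has no response for a knockdown to reduce. ATP releases Ca²⁺ in a burst, whereas TRPV1 produces a slow leak that competes with SERCA reuptake. Matrix Ca²⁺ may stay near its resting 0.1 µM, where 4mtD3cpv (Kd about 0.6 µM) changes very little.

Repeat with mito-R-GECO1 (reported Kd about 0.14 µM). In scrambled cells, titrate resiniferatoxin up to 10 µM, ideally against an ER sensor, since your dose may be far too low. Image every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA, adding agonist after a baseline and finishing with 1 µM ionomycin. Score the first few minutes, because the rise can become a fall by half an hour.

Calculate (F − F₀)/F₀ per cell, where F₀ is the background-subtracted baseline, and rank knockdowns by how much they reduce the response above vehicle. Confirm that ER release is similar between groups. Evidence for this sensor choice is narrow, so also check matrix pH, since alkalinization brightens the probe.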